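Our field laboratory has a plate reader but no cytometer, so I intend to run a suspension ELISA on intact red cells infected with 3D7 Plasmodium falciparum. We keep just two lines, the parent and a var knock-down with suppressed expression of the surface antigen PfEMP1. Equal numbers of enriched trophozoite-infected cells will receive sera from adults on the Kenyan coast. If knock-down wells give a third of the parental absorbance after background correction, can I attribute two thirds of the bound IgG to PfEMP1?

That could undercount PfEMP1. By flow cytometry, the 3D7 knock-down binds roughly double the immune IgG of a line lacking the PfEMP1 transport protein SBP1, and gentle trypsin treatment brings Kenyan adult IgG binding down to about that lower level. If your wells behave likewise, your answer depends on the baseline. The size of the difference by ELISA is unsettled, so measure it with a few reactive sera.

Split each stage-matched line between PBS alone and PBS containing 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Keep to that dose, since 1 mg/mL also cuts the RIFIN surface antigens. Add trypsin inhibitor, wash, and recount, because lost cells would mimic lost binding. Stain with sera at 1:10. Subtract uninfected-cell absorbance, then each preparation's mean for malaria-naive sera.

Call the untreated parent P, the untreated knock-down K, and the digested knock-down T. If parental binding survives digestion unchanged, check the enzyme and repeat. If only parental binding drops, retain K as a conservative baseline. If T falls below K, report both (P − K)/P and (P − T)/P.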